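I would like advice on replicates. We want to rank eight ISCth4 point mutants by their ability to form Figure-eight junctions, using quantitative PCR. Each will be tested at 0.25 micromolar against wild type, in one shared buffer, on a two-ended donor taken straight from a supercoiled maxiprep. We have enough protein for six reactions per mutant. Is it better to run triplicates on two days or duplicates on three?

Before dividing up the reactions, ask whether your reference will give a signal. Every tube gets the same form of substrate, and an enzyme with several steps can be active at one and nearly silent at another on a given form. If the step you measure is the silent one, replication only describes the background more precisely.

That is the risk with your maxiprep. Wild type will probably sit at or near the detection limit, leaving no room to see a mutant fall below it. You could spend all your protein and conclude that the substitutions make no difference, or that every preparation is inactive.

ISCth4 favours supercoiled DNA as an integration target, but yields detectable Figure-eight junctions only when the donor is linear. The reason is unsettled, and the evidence comes from endpoint PCR on one construct, so I cannot give you a fold difference for planning.

Digest enough donor for the whole series at a single backbone site, leaving the ends and flanks intact, before it meets any transposase. First use wild type alone to compare this with equal supercoiled donor, including a no-protein tube. Cut the supercoiled sample after stopping it to even out amplification. Then choose an incubation time at which the wild-type signal is clearly above background and still rising. With that established, run duplicates on three days, all on the precut batch, with wild type included each day.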